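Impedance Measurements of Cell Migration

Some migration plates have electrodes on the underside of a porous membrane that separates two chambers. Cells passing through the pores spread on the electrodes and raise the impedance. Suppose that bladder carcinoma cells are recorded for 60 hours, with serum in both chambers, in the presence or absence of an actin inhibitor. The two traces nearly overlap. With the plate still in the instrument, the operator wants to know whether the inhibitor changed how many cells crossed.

The electrodes sense only attached cells. During long runs in serum, cells can cross and then fall away, and weakened anchoring can increase this traffic without raising the trace.

Before interpreting the curves, open the chambers. Count cells on the membrane's underside (U), then viable cells in the lower medium plus those on the chamber floor (D). Convert field averages to totals by multiplying by surface area over field area. Compare U + D between conditions. Equal U with greater D means more cells accumulated beyond the membrane, although division and survival also need checking.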